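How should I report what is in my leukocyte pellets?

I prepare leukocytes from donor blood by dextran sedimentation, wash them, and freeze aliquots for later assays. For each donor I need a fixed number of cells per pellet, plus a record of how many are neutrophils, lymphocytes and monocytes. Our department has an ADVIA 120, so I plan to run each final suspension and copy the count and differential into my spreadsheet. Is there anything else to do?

Best answer: Keep the analyser for the total, but get the cell types another way. The ADVIA's differential relies on myeloperoxidase staining. Even gentle isolation makes neutrophils release this enzyme, so some stain weakly enough to land in the monocyte gate. A small slip matters. If a sample contains 60% neutrophils and 6% monocytes, misplacing a tenth of the neutrophils doubles the monocytes.

1. Before adding dextran, run a count and differential on the fresh blood. Record these as the donor's values.
2. Isolate gently, with few spins and the same timing for everyone.
3. Take the suspension's total from the baso channel, which reads nuclear features and is unaffected. Ignore the automated differential, even if no flag appears.
4. Calculate aliquot volume as cells wanted divided by concentration.
5. Determine composition from a stained cytospin or by flow cytometry with lineage markers. Choose flow if monocytes need to be precise, since counting 400 cells pins a 6% fraction down only to about ±2.3 percentage points.
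6. Multiply each fraction by the cells per pellet, and note which method you used.

Whole-blood fractions are cheaper, but assume that all cell types are recovered equally. Rely on them alone only after they agree adequately with cytospin or flow for your first donors, and never for density-separated fractions.

The evidence for the shift is limited and gives no error rate, so inspect your own plots. Compared with whole blood, a neutrophil cloud that moves left on the peroxidase plot while the baso pattern stays still indicates degranulation. The baso polymorphonuclear fraction should roughly match your neutrophils plus eosinophils, although that channel cannot tell lymphocytes from monocytes.

If your assays include lysosomal enzymes, expect some loss of those too. Interpret activity alongside composition, and normalise to leukocyte number, because leftover red cells supply most of the protein.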